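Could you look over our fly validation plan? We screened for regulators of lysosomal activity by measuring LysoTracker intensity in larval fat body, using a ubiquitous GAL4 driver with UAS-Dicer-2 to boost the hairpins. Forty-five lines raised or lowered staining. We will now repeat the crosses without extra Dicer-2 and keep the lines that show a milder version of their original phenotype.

Your rule would discard any real reversals. Extra Dicer-2 strengthens knockdown, notably in neurons, so removing it could change an effect's direction as well as its size. That expectation rests on limited worm evidence, so check it in your flies.

Stain both backgrounds together and compute log2(hairpin/matching driver control). Alongside the weakened lines, keep a separate class whose two confidence intervals lie on opposite sides of zero. Confirm these with fresh crosses, then weaken knockdown while retaining Dicer-2. A flip suggests that depth matters. If none appears, compare fat-body and neuronal drivers.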